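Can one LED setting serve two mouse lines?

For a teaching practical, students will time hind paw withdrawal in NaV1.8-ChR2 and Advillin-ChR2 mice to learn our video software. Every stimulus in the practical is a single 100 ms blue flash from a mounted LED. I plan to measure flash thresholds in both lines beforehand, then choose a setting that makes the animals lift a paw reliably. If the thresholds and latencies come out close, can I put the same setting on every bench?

A hasty reading would turn close flash responses into a claim that these lines process light alike, and that would be wrong. During slow ramps, NaV1.8-ChR2 mice withdraw early and consistently, whereas Advillin-ChR2 mice withdraw much later on some trials. This matters when pulse data are used to characterize a line in general or to predict its response to gradual stimulation.

Your students will only ever deliver 100 ms flashes, and all you need to know is whether those flashes make the paw lift. You are measuring that directly. Whatever drives the divergence during a ramp, no animal in your practical will encounter one, and pulses are a sound way to obtain thresholds and intensity-latency relationships.

So yes, go ahead as planned. Give five 100 ms pulses at each of five intensities to find each acclimated mouse's 50% withdrawal threshold, then three pulses at each step above it. Pick the lowest intensity that reliably produces withdrawal in both lines and put that setting on every bench.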